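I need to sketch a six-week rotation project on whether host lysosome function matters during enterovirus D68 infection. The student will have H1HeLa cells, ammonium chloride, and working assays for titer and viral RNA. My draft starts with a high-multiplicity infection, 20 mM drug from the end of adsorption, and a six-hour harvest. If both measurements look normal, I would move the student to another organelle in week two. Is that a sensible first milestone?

That milestone would send the student away for the wrong reason. I should expect the draft experiment to give normal final titer and RNA, with growth only about an hour behind. But in these same cells, 20 mM first added at three hours sharply reduces titer and lowers RNA. Having two assays is no protection when both sample one schedule.

I'll have the student infect four sets together. One gets drug at the end of adsorption, and one first gets it at three hours, halfway through the two-to-four-hour exponential rise. The other two get the corresponding medium changes without drug. Treatment continues until all are harvested at six hours, and each treated set is compared with its own control.

We will call the larger drop after mid-growth addition a drug-sensitive window. I must explain that it doesn't prove a need for acidic lysosomes, since sudden addition might cause a nonspecific shock that the early cultures have time to recover from.

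I'm making the two-schedule comparison the first milestone and deleting the automatic switch in week two.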